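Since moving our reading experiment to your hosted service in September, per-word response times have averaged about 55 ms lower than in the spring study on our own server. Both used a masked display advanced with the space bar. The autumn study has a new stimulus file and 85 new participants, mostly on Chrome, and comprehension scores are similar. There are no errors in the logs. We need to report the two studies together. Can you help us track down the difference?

My best bet is the new participants or stimuli, since 55 ms is within ordinary variation between samples. Check whether the autumn sentences are longer. In moving-window reading, that can speed up even unchanged words, possibly because the mask shows how much is coming. Compare identical sentences, such as shared fillers, using the same trimming and participant medians. If the gap vanishes, suspect the materials or preprocessing. Without shared sentences, adjust for word length, frequency and position, and compare sentences of similar length.

A gap that grows on slower words suggests faster reading, while a constant one suggests timing. To test that, run one stimulus file on both setups, on the same computer, with automated keypresses every 400 ms. Timing normally happens in the browser, so if the recorded times differ, compare software versions and display settings.

You can report both by modeling log times with study and its interaction with condition, noting that hosting, sample and materials changed together.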